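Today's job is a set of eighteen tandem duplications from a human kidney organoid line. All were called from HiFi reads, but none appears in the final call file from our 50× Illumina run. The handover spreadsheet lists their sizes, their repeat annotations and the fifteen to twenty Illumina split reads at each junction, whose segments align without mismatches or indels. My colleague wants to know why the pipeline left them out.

Most people would start with the caller's filters, and I see no reason to do otherwise. I would hesitate if the junctions had no split reads and no unclipped reads that scored better when split. Then I would need accurate alternative alleles to tell junctions resembling the reference from distinctive ones that were poorly sequenced.

Here each junction already has fifteen to twenty clean split reads. The aligner can distinguish it, and the instrument has read it about as often as I would expect for a heterozygous variant at this depth. The loss happened after alignment.

I will search the unfiltered output around each locus, including insertion records, because callers often describe a tandem duplication that way. For rejected candidates, I will read the filter reason. For absent ones, I will check size limits, mapping quality cutoffs and excluded regions. Then I will change the responsible setting, rerun the caller and check what else the change admits. My colleague will get a table showing where each duplication was dropped.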